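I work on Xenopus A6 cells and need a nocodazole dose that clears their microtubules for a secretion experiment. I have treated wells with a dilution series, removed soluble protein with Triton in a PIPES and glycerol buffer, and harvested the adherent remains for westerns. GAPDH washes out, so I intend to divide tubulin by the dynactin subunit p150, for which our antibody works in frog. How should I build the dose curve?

Change the denominator before you fit anything. Your harvest includes nuclei, and the drug can alter what they hold. In human cells extracted this way, nocodazole lowers tubulin while raising dynactin, dynein, BICD2 and LIS1, apparently because they collect on the detergent-resistant nuclear envelope. The p150 band reflects whatever was gained there or elsewhere, less whatever left the microtubules. If it climbs with dose, tubulin/p150 will fall too steeply, and you may choose a dose that is too weak.

Seed the wells equally, confirm that similar numbers of cells stay attached, and load the same proportion of each harvest. Plot residual tubulin at each dose divided by residual tubulin in vehicle. Pick a dose on the lower plateau and confirm it by tubulin staining, allowing for a few stable microtubules.

The fractionation evidence comes from a single human line, and dynactin's relocation is partly inferred, so frog cells may differ. To find out, plot p150 separately and stain for it in intact and extracted cells, with and without drug. Look first for a ring around the nucleus.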